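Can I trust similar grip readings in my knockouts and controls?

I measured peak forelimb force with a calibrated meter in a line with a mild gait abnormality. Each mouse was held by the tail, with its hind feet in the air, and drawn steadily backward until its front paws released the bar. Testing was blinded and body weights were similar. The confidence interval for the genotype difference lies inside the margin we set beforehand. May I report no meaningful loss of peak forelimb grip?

Yes. A null result deserves suspicion when it comes from timing mice on an upside-down grid, where a weak animal can run out the clock by resting on hooked hind feet and a wrapped tail. In your setup, the tail was in your hand and the hind feet touched nothing, so neither could help. You also measured force directly, with no time limit to cap the scores. Report the difference, its interval and your preset margin, and keep the claim to peak forelimb grip, as you propose.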